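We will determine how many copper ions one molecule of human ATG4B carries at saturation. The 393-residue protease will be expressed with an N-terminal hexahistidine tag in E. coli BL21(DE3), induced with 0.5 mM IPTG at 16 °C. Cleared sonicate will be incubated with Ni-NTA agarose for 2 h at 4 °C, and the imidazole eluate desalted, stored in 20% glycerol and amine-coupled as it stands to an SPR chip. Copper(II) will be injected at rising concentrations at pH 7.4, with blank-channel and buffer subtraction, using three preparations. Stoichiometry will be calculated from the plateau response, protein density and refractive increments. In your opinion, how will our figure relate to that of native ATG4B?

Your figure will probably overestimate the copper capacity of native ATG4B, because the protein on the chip still carries its hexahistidine tag.

The tag binds copper(II) well at pH 7.4, by the same chemistry that holds it on Ni-NTA. Nothing in the protocol removes it, and titrating to saturation will fill its sites along with those of the protease. As a rough estimate, it could add one to three ions per molecule. If ATG4B itself binds only a few, that could double the answer, and a protein with no specific site at all could still give a convincing plateau.

The controls do not correct for this. Blank-channel and buffer subtraction remove binding to the matrix and bulk refractive changes, but the tag is present only in the protein channel. Three preparations will reproduce the same bias. Nor can you subtract a fixed number with confidence, since tag occupancy depends on its surroundings and it may share ligands with nearby residues.

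Introduce a TEV or similar cleavage site, cut off the tag, and remove the tag, uncleaved protein and tagged protease by a second nickel passage. Strip residual metal with EDTA, remove the chelator, and repeat the titration. Confirm the count in solution, for example by equilibrium dialysis with ICP-MS. Until then, the value should be reported only as the stoichiometry of the tagged construct.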